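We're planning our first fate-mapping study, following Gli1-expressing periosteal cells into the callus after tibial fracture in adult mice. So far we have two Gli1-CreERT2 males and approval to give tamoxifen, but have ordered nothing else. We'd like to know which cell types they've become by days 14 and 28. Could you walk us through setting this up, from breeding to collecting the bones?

Order homozygous Ai14 tdTomato females and put two with each male. Ai14 recombines readily, whereas a less sensitive reporter, however bright, can miss minor descendant populations. About half the pups will carry both alleles. Keep Gli1-CreERT2 heterozygous, since it disrupts Gli1. Allow five to six months, and get fracture surgery approved while you breed.

At 10 weeks, give tamoxifen in corn oil, 75 mg/kg intraperitoneally for five days. Wait at least two weeks so residual drug doesn't label cells that activate Gli1 after injury. Make a pinned midshaft fracture under isoflurane with buprenorphine, practicing on cadavers first, and confirm by X-ray.

Plan on six to eight mice per time point, balanced by sex, plus fractured oil-only controls for leakiness. Collect opposite tibias and a few mice on day zero, because Gli1 also labels cells outside the periosteum.

At days 14 and 28, fix in cold 4% paraformaldehyde for 24 hours and remove the pins. Decalcify in 14% EDTA, pH 7.4, for two to three weeks, cold and dark. Sink in 30% sucrose and cryosection at 10 to 20 µm, ideally on adhesive film to keep the callus intact. Paraffin also works but needs anti-RFP staining.

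Stain for Sox9 and collagen II for cartilage, osterix and osteocalcin for osteoblasts, and leptin receptor for stroma. Expect labeled chondrocytes and osteoblasts at day 14, and mostly osteoblasts and osteocytes by day 28.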